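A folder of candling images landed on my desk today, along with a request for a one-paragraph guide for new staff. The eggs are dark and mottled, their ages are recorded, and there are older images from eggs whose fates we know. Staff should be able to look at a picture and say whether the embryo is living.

My paragraph should send them to the blunt end to inspect the rim of the bright air pocket. If it is sharply drawn, the embryo is probably living. If it is smeared, the egg is probably dead or infertile, unless it is simply too young. I must add that unseen vessels prove nothing, since mottling can mask them in healthy eggs.

The rule has had little validation, so I will use our older images to check its accuracy and the age at which it starts working. Someone experienced must confirm every discard.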